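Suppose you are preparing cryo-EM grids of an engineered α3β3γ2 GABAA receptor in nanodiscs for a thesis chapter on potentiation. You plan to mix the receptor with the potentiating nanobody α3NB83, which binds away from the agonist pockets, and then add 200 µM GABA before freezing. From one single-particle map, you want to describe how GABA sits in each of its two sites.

**What should you expect from this plan?**
One pocket will be closed yet show no GABA, despite saturating agonist. The nanobody probably shuts it before GABA arrives, although bound but poorly resolved GABA remains possible.

**How should you mix the sample instead?**
Incubate the receptor with 200 µM GABA, then add 5 to 7 µM α3NB83. The nanobody still binds, and both pockets show agonist density.

**How many GABA molecules should you build?**
Let each pocket's density decide, since a closed lid does not demonstrate occupancy. View both at one contour, and build only the ligands you can see.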